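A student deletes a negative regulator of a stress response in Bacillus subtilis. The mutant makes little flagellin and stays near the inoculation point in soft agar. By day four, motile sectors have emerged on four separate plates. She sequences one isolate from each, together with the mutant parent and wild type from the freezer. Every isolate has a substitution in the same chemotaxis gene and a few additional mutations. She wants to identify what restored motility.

Question 1. Does the repeated gene identify the suppressor?

No. Recurrence indicates selection, but an advancing edge rewards faster spreading in general as well as relief of the defect. One clone can gain both within days. General adaptations may cluster in one gene while suppressors are scattered over many.

Question 2. Which samples are missing?

She needs sequenced edge isolates from independent wild-type colonies, grown and purified exactly as the mutant was. Her freezer stock never experienced the plate. After subtracting parental variants, she should regard genes hit in both backgrounds as probable assay adaptations. Two controls miss a gene hit in half of lineages one time in four, so she should check doubtful genes in more isolates.

Question 3. How does she find and confirm better candidates?

She groups the mutant-specific changes by pathway, looking for different lesions in activators of the overactive stress response. Support for this approach is limited, and shared mutations may contribute. She therefore checks flagellin production, rebuilds both kinds of allele separately and together in the unselected mutant, puts the shared allele into wild type, and scores spreading early.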